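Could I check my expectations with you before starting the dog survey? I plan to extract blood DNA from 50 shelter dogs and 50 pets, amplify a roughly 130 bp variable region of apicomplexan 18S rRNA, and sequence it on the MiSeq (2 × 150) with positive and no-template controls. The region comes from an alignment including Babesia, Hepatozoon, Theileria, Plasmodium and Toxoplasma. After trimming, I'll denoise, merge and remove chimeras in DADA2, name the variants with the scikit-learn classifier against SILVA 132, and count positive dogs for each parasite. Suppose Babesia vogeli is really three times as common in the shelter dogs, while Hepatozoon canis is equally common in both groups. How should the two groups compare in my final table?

Following a sample through, the anticoagulant and haem can inhibit PCR, but EDTA tubes and a standard extraction leave little of either. Dog DNA can compete for the primers, so check them against canine 18S. These effects could hide light infections, but would distort the comparison only if parasite loads differed markedly between groups.

Indexes can also carry a few reads from heavily infected dogs into negative samples, pulling the ratio towards one. This is usually a trace effect, handled by unique dual indexes and a threshold informed by your controls. Adapter read-through is removed by trimming.

Naming deserves a look because 130 bp is short and SILVA's species labels are imperfect. However, Babesia and Hepatozoon are far apart in 18S, and a given variant gets the same name in both groups. The plausible error is B. vogeli appearing as B. canis or simply Babesia. That would alter the ratio only if another common Babesia were pooled with it, which aligning your few variants to reference sequences should reveal.

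I would expect roughly three times as many B. vogeli positives among shelter dogs, for example 15 against 5, and similar H. canis counts in both groups, with considerable sampling scatter.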